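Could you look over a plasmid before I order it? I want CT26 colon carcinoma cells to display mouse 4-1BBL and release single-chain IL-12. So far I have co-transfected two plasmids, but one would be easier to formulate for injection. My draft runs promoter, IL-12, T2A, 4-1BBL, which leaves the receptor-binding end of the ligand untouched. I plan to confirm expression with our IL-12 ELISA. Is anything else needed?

Swap the two genes. 4-1BBL is a type II membrane protein, and placing it after IL-12 and T2A can nearly abolish its surface display while secretion looks normal. Your ELISA would pass that plasmid. This loss matters far more than the roughly twenty residues T2A leaves on an upstream ligand.

After the Kozak sequence, put full-length 4-1BBL with its signal anchor, no added signal peptide and no stop codon. Follow with T2A, then IL-12 and the final stop. Keep the p40 signal peptide and omit that of p35.

Transfect alongside your two-plasmid mixture at equal total DNA mass. At about 48 hours, stain intact cells for flow cytometry and run the supernatant ELISA. Require both products.

Then test an immune-cell co-culture. The remnant may cost some potency, so activity could be severalfold lower. If so, immunoblot for uncleaved protein, but do not abandon a well-expressed construct on that assay alone. Evidence for the order effect is narrow, and including your original draft would check it in CT26.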